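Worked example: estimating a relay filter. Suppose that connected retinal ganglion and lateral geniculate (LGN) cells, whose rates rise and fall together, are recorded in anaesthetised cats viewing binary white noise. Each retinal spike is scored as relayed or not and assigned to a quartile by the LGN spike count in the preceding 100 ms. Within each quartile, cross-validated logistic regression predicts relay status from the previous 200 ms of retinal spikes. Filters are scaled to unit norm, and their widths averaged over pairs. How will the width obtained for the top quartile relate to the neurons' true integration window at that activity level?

The top-quartile width should approximate the effective integration window at that activity level, within the precision of the fit.

Because retinal and LGN rates move together, the top quartile contains denser retinal spike trains, and one might wonder whether that alone would change the filter. It would distort a simple average of the spikes preceding relayed events, which inherits the statistics of the input. Logistic regression, however, estimates relay probability given the input, fitting all lags jointly and accounting for their correlations. If one fixed filter governed relay, training on busy or quiet periods would recover that same filter with different precision. The quartiles are also defined by earlier LGN spikes, so they do not select directly on the outcome being predicted.

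To create a substantial false change in width, the model would have to describe relay poorly, or the data would have to be so sparse that noise or regularisation dictated the shape. Nothing here points to either. Summation of recent inputs towards a threshold is reasonably approximated by a logistic model, and white-noise recordings typically provide thousands of spikes with varied intervals. A change in baseline excitability is largely absorbed by the intercept, while unit-norm scaling removes differences in overall gain.

The averaged width therefore estimates how far back retinal spikes influence relay during high activity, and a reliably narrower filter than in the bottom quartile would indicate a shorter effective window.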